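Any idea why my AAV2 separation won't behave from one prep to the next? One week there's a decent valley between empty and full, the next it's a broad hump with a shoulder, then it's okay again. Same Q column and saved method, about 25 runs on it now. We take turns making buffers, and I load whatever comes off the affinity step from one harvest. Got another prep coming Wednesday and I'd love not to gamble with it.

My best bet is variation in the buffers, followed by variation in the load. A worn column usually gets steadily worse, so recovering between runs makes that less likely.

Empty and full capsids differ so little in charge that a couple of tenths of a pH unit, or extra salt from overshooting and back-titrating, can erase the valley. Magnesium also changes the peak spacing, so if it's in your recipe, check that everyone adds the same amount. For Wednesday, have one person make both buffers by weight from a good run's recipe, set the pH at running temperature with a freshly calibrated meter, and record the conductivities.

Loading the whole harvest also changes the capsid amount, empty fraction and salt carried in each time. Measure total capsids by ELISA or estimate them from A260 and A280, since genome titer misses the empties. Load no more than in your best run, splitting the prep if needed, and dilute until pH and conductivity match buffer A, typically around pH 9 and 2 to 3 mS/cm. AAV2 aggregates readily at low salt, so dilute immediately before loading. Including 0.001% poloxamer 188 limits surface losses.

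The quickest way to separate these is to overlay good and bad runs. Shifted conductivity or pH traces during the gradient implicate the buffers. Matching traces with larger total UV area on bad days suggest overloading, while a lower overall 260/280 means more empties are swamping the valley. A bigger strip peak or higher pressure suggests aggregation or carryover.

Before Wednesday, clean the column according to the manufacturer's instructions and run a little retained good material in the new buffers. If that separates badly, try a new column. If the valley stays shallow, compare 2, 5 and 10 mM MgCl2 in both buffers in small runs, since the best level may vary with serotype and column. On the day, scout with 5 to 10% of the prep, keeping the rest undiluted, though remember that this won't reveal overloading. If you still get a hump, halve the gradient slope, collect small fractions into neutralizing buffer, pool by 260/280 and rerun the overlap.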